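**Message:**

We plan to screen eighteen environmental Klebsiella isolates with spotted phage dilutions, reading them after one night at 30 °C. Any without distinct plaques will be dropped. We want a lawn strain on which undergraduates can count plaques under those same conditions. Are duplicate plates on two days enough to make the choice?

**Reply:**

You are rejecting candidates for lacking one visible outcome, which can hide activity that falls short of it. Enzyme screens that rely on a reaction reversing can miss working enzymes, probably because those barely reverse. Similarly, an isolate giving only an opaque zone may still multiply phage in broth, so calling it a non-host would be premature.

That misleads only if you are asking about replication. Your students need plaques, and a hidden host would be as useless to them as a resistant strain.

Your replication is enough. Choose the isolate with clear, consistent counts on both days, and record the rejects as "no countable plaques" without testing them further.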